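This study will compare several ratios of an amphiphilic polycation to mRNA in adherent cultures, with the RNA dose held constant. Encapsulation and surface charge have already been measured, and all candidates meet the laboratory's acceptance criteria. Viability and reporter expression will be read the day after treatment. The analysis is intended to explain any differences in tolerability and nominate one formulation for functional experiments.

We will not assume that viability improves as polymer decreases. Low ratios can aggregate despite complete binding and potentials above +40 mV, increasing both expression and toxicity, probably through settling. Diameter after the actual complexation period will therefore be examined before any viability prediction. Micron-sized formulations will be compared with identical compositions mixed near pH 5.4, with buffer-only and polymer-only controls. A joint fall in size and toxicity will count as support for aggregation, short of proof because pH has other effects. Only dispersed, well-tolerated candidates will advance to functional ranking.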